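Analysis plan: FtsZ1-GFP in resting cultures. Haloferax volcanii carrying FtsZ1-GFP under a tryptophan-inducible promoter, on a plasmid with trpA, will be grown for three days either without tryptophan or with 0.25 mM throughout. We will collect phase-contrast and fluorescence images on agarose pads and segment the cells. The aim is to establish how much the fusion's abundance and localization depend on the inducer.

The primary outcome will be intensity. The promoter leaks in stationary phase, and a little polymerizing protein probably makes a visible spot, so both cultures may show foci equally often. We nevertheless expect several small spots in uninduced cells and one focus about ten times brighter in induced cells.

1. Precultures will contain no tryptophan.
2. Shared acquisition settings will span at least a tenfold intensity range without saturation. Dim cells will also appear in a labelled, rescaled panel.
3. Cellular intensity, calculated as mean pixel value minus background, will be plotted logarithmically beside plasmid-free cells. Spot number, size and intensity will accompany the share of cells with foci, with rings counted separately.
4. Each culture will be diluted into fresh medium at its original tryptophan level and imaged at 0, 6, 12 and 18 hours.

Uninduced spots should clear by about 12 hours, so the last two samples will supply our baseline. Persistent bright single foci will be treated as probable aggregates, prompting weaker or shorter induction. These expectations rest on limited imaging without biochemical confirmation, so we will measure our own ratio.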